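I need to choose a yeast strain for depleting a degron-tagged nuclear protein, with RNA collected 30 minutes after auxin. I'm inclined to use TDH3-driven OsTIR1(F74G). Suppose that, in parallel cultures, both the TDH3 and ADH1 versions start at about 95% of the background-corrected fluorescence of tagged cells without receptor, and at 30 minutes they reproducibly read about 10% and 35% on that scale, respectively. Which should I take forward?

I'd normally hesitate over TDH3. For abundant targets in log-phase W303 on glucose, ADH1 already provides all the receptor needed. The stronger promoter then adds no depletion, can eat into the protein before treatment, and sometimes leaves a higher fraction behind.

But these supposed readings answer the question for my protein directly. They share a receptor-free reference, so I can compare the amounts remaining, and TDH3 leaves clearly less at exactly the time I'll collect RNA.

Could that just reflect a lower start? No, because both strains begin at 95%. The fractional drop is 1 − 10/95, or about 89%, with TDH3, and 1 − 35/95, or about 63%, with ADH1. A lower endpoint together with a larger drop suggests that receptor is limiting for this target under ADH1. Basal loss is about 5% either way, which is fine for my untreated samples.

Whatever makes excess receptor unhelpful for other proteins, it doesn't alter this choice. Given those readings, I'll use the TDH3 strain, keep an untreated culture alongside, and harvest at 30 minutes.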